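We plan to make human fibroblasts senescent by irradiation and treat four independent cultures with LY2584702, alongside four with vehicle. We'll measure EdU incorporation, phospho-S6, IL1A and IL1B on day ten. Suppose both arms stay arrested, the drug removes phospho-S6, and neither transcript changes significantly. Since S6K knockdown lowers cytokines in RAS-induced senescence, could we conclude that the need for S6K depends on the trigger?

Escape from arrest would be most reviewers' first objection, and your supposed EdU result answers it. The harder problem is that your comparison changes the means of interference along with the biological setting, and relies on a marker to make them equivalent. Blocking an enzyme and depleting it needn't have the same consequences, and silence at one substrate can't certify that all its functions have stopped.

You would be crediting irradiation with a difference that could come from using a drug, and might dismiss a kinase that matters.

Indeed, RAS-senescent fibroblasts could give you the very same result. There, LY2584702 shuts down S6 phosphorylation with only a slight fall in IL1A and IL1B, although knockdown of either kinase lowers cytokines and barely alters phospho-S6. The explanation is unresolved. Whether irradiated cells behave likewise needs testing, but four cultures per arm could easily miss a slight fall.

To compare triggers, run combined S6K1/2 knockdown under both, confirm protein loss, and include Torin1, starting at 25 nM. If knockdown lowers the transcripts after irradiation, S6K matters there too. Pilot the drug arm separately, provisionally assuming a reduction of about 20%, and report its confidence interval as a limit on what this compound does.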